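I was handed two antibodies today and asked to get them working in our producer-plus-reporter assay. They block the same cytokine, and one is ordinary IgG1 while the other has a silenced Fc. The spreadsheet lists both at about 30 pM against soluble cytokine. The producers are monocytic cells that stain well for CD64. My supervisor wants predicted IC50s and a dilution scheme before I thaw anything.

My first thought is 30 pM for the silenced antibody and perhaps 3 pM for wild type, since CD64 holds it at the source. But that assumes the new assay is equally easy. The spreadsheet values came from premixing. Now cytokine will keep emerging right beside the reporters, and matching its bulk concentration won't reproduce that.

So I should penalize both antibodies about tenfold, then let anchoring bring wild type back. I'll predict roughly 30 pM for wild type and 300 pM for silenced, allowing 150-600 pM.

That puts my top concentration at 60 nM, with twelve points in threefold steps. I'll remeasure baselines in conditioned medium, add antibody with the stimulus, and read when antibody-free wells peak. I need both plateaus in my four-parameter fits, and I'll average log IC50s and show each baseline shift beside the ratio.

I'm borrowing from narrow IL-23 evidence, so these are only range-finding guesses. If I'm right, swapping Fc regions should swap co-culture potencies, and blocking CD64 should weaken the wild type.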